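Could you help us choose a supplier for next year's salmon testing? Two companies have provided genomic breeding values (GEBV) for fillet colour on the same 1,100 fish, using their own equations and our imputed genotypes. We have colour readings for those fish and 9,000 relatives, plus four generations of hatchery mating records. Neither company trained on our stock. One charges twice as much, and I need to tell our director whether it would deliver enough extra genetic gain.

Gain from selecting on a GEBV is proportional to its accuracy, so establish that first. Avoid assuming either score is fully heritable. Imputation and hatchery errors add noise, and each equation weights unreliable markers differently.

1. Fit each GEBV as mean + animal + residual. If heritability falls clearly short of one, review parentage, tags and imputation.
2. Pair each with colour in bivariate pedigree REML, including all relatives, colour's fixed effects and unstructured genetic covariances.
3. Most importantly, let both residual variances and their covariance be estimated. Start the GEBV residual at no less than 5% of its variance, and fix it only if it converges to zero.
4. Report each genetic correlation and GEBV heritability with standard errors.
5. For selection on the raw score, approximate gain as intensity × genetic correlation × √(GEBV heritability) × colour's genetic standard deviation. Weigh that against price.

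In theory, zeroing the residual depresses the correlation, and dropping positive residual covariance raises it. Try constrained fits to see whether your choice changes. Wide standard errors may leave the suppliers indistinguishable.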